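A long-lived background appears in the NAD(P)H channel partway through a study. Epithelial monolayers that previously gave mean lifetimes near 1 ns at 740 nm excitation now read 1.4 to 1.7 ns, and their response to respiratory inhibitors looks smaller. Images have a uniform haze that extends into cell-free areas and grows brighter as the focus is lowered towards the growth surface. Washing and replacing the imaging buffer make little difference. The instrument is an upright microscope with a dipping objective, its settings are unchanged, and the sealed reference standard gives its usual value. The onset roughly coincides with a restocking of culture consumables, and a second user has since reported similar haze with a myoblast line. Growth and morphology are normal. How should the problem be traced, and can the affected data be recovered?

The likeliest cause is fluorescence from a new type or lot of plastic culture dish. A haze that survives washing, covers cell-free areas and brightens towards the growth surface points to the substrate. Its long-lived signal would both raise the mean lifetime and dilute inhibitor responses.

Take z-stacks of unused old and new dishes containing only buffer, alongside a glass-bottomed dish, at the usual settings. If the new dish glows, the source is found. If it is clean, test dishes incubated with any coating and then with complete medium, since adsorbed material is the next suspect. Replace the offending lot, or preferably move to glass, checking that the cells behave similarly. Tell other users, and screen future lots with a blank.

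Recovery is often possible if raw decays were saved. Measure the background decay in cell-free areas at the same focal height, then include it in the fit with fixed shape and an amplitude constrained by those areas. Phasor unmixing is an alternative, but subtracting a constant lifetime will not work because the contamination varies with depth and cell brightness.

Validate the correction using matched cells on glass and affected dishes, with and without inhibitor. Repeat key experiments wherever background dominates or only fitted maps remain.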